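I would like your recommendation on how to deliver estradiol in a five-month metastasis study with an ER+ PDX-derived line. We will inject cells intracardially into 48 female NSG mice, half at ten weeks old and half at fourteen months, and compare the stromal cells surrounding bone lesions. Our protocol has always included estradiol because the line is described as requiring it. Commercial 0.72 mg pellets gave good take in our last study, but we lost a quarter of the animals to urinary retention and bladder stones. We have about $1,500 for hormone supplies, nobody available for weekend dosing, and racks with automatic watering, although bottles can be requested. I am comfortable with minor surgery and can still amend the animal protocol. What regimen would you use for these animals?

I would plan on no estradiol, with ovaries intact, provided a pilot shows that bone lesions form. Supplementation builds dense bone, alters marrow stroma and overrides hormonal differences between your age groups, so it could distort the very comparison you want. Some lines that require it in young mice metastasize widely without it in mice over a year old, so your young group is the likelier to need it.

Amend the protocol to pilot four or five mice per age, with and without low-dose estradiol. Follow them for ten to twelve weeks, longer if signal rises slowly, and confirm lesions histologically, since small ones may supply enough stroma. If both ages yield enough without hormone, omit it.

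If it is needed, use drinking water, which avoids weekend dosing and fits your budget. A common concentration is 8 µg/mL, but I would pilot 1 to 2 µg/mL, diluted from ethanol stock to about 0.1% ethanol, and increase only if take fails. Use amber bottles changed twice weekly, and have the automatic watering disconnected. Low-dose silastic implants are the alternative if bottles prove impractical. Avoid the 0.72 mg pellets.

Treat both ages identically, record water intake and terminal uterine weights, and check for bladder distension and urine scald at least twice weekly. Even unsupplemented, aged mice may develop substantial systemic disease before five months, so set humane endpoints for it, and allow for losing roughly a third to age alone. Include tumor-free controls of each age on the same regimen, and interpret any supplemented results as age differences under estradiol.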